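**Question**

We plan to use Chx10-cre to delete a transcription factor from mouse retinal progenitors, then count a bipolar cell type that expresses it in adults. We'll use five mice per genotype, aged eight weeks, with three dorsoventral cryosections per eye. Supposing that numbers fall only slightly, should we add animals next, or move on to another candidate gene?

**Best answer**

Both options take for granted that the removal was thorough where you looked. Members of a population that slip past an intervention keep working and hide its effect. Antibody depletion of neutrophils, for example, hardly slows the oxidation of an implanted gel, possibly because the few immune cells left make enough oxidant.

In your sections, bipolar cells descended from unrecombined progenitors would prop up the count. You could discard an essential gene, and extra mice would only sharpen the underestimate.

Another retinal driver, Rx-cre, can delete fully in nasal retina and patchily elsewhere, so dorsoventral sections understate its effects. Don't assume that geography for Chx10-cre, but do make your own map. Mark orientation before removing the eyes, note left or right, and stain wholemounts for the target protein. If one region is fully deleted, section through it, nasotemporally for a nasal region, and report it separately against matched controls. Co-stain the remaining bipolar cells of your type too. If they retain the protein, they escaped, and the gene is still a candidate.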